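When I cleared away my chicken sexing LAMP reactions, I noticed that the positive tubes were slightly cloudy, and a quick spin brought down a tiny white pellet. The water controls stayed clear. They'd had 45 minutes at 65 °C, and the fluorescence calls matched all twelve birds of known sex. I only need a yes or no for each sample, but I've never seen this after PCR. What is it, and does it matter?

It's almost certainly magnesium pyrophosphate, a normal by-product of successful LAMP, and it doesn't affect your calls. Each nucleotide added to DNA releases pyrophosphate, which precipitates with magnesium in the buffer. LAMP makes far more DNA than PCR does, so you get enough to see.

With clear water controls and twelve out of twelve correct, there's no reason to change the reaction. For future runs:

- You can use the cloudiness as a free second readout. View the tubes against a dark background with side lighting, and trust fluorescence for borderline cases, since weak positives can look clear.
- Keep finished tubes closed, including when spinning and discarding them, and use a centrifuge away from your setup bench. A trace of product can cause persistent false positives.
- Read at your usual 45 minutes, because late, nonspecific amplification makes the same precipitate.
- Include a known male, a known female and water each time. If your target is on the W chromosome, a failed extraction looks like a male, so a parallel reaction for a sequence present in both sexes makes those calls safer.

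If you'd ever like to drop the dye, score a few dozen samples blind by cloudiness first and check that they agree with fluorescence.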